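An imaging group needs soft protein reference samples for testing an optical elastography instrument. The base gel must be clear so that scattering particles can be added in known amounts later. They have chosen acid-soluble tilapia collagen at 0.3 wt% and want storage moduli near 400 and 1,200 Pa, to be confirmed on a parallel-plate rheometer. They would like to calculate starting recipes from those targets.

Gel the unneutralized collagen with 22–100 mM EDC, always setting [NHS] = 0.1 × [EDC]. The reasoning starts with how the network forms. EDC activates carboxyl groups, which join amines on other chains, with NHS assisting. Fibril assembly is suppressed, so these bonds supply the storage modulus, G′.

Around 10 mM EDC, there are too few bonds for a stable solid. From about 20 mM, G′ grows steadily, eventually saturating beyond 100 mM. A steadily rising curve can be inverted to give a dose. The usual NHS:EDC ratios of 0.5–1 lose the near-linearity that this calculation needs.

Take approximate anchors of 145, 780 and 1,490 Pa at 22, 50 and 100 mM. The two slopes are then about 23 and 14 Pa/mM, giving these rules in mM:

For 145–780 Pa, use [EDC] = 22 + (G′ − 145)/23.

For 780–1,490 Pa, use [EDC] = 50 + (G′ − 780)/14.

The targets therefore require about 33 and 80 mM EDC, with 3.3 and 8.0 mM NHS. The anchors have a narrow evidence base, so remeasure all three with your own collagen, salt, pH and particles.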